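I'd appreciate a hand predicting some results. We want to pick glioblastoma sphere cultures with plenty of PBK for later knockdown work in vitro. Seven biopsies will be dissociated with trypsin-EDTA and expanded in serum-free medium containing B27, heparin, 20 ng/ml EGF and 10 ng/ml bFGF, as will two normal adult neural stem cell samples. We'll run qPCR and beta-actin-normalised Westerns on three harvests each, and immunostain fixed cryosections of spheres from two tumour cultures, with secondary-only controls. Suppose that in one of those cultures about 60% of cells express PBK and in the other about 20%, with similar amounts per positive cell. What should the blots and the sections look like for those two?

A Western blot averages over all the cells in a lysate, whereas a section shows how the protein is distributed among them. With similar amounts per positive cell and comparable actin per cell, the expected ratio is 60 to 20, or about three.

EGF and bFGF could raise PBK above its level in the original tumours, since PBK is associated with proliferation. However, both cultures receive the same medium, and the aim is to choose material for knockdown in that medium. Even substantial induction would therefore leave the choice valid, mattering only for claims about the patients' tumours.

Sphere size could also influence the sections, because large spheres often have less proliferative centres. Cuts that graze the rim would overstate the positive fraction. This is unlikely to erase a threefold difference when sections pass through the interiors of comparably sized spheres.

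The blots should show a PBK band near 36 to 40 kDa in both cultures, roughly three times stronger relative to actin in the 60% culture, provided detection is in the linear range. The qPCR will probably rank them the same way. Sections should show a mixture of stained and unstained cells, with about three in five positive in one culture and one in five in the other. Individual positive cells should look similarly bright, perhaps concentrated towards the rim, and secondary-only controls should be essentially blank. The stronger band thus reflects more expressing cells, and the 60% culture is the better choice for knockdown.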